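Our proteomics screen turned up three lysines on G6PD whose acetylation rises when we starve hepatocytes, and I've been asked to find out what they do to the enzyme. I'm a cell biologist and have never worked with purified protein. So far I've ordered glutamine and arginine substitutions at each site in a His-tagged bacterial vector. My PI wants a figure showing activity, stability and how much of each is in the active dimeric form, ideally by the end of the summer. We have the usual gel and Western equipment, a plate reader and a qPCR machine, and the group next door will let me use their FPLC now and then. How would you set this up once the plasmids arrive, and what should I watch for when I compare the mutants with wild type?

I'd practice on wild type, then purify all seven in parallel, three times independently. Express in BL21(DE3) overnight at 18 °C with 0.2 mM IPTG, purify on nickel resin and desalt.

Measure initial rates at 340 nm, starting with 1 mM glucose-6-phosphate and 0.2 mM NADP+, then vary each for Km. For stability, run SYPRO Orange melts in the qPCR machine. Assess dimers and tetramers on the FPLC with Superdex 200, or by blue native PAGE if access is tight. Avoid SDS, which splits normal dimers even without heating.

Don't equate dimer with active enzyme. Substitutions that disrupt structural NADP+ binding, such as K403Q, can give persistent, inactive dimers that cannot form tetramers. Yours may differ, so check the dimer peak's specific activity.

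Match protein concentration, pH and NADP+ across samples, since all affect assembly. Glutamine changing something that arginine doesn't suggests charge matters, while both changing it suggests the lysine itself matters. Glutamine mimics acetylation imperfectly, so confirm hits with genetically encoded acetyllysine if time allows.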